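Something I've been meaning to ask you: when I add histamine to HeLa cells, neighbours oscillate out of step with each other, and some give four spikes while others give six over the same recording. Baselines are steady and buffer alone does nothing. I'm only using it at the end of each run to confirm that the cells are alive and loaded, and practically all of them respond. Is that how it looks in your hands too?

I don't have bench experience of my own, but yes, that is how HeLa cells normally respond to histamine. Each cell runs its own IP3-driven calcium oscillator, and differences in receptor abundance and calcium handling give it its own frequency. The cells are also poorly coupled by gap junctions, so neighbours drift out of step, and four spikes beside six is unremarkable.

With steady baselines, no response to buffer and practically every cell responding, your check is doing its job. Count any clear rise as a pass and carry on.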